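Can software trace every edge correctly and still mismeasure? In confocal images of porous gels, it sizes pores by the distance to the nearest gel. A droplet stranded inside a pore therefore counts as a wall, and the pore reads too small. An outline gives an object's position without establishing its identity.

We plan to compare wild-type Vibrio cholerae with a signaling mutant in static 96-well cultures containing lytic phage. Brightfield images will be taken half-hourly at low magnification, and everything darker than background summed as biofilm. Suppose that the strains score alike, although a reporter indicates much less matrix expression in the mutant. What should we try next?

This score accepts objects on appearance, so anything with a similar outline joins the total.

| Part | Gel | Culture |
|---|---|---|
| Target | Pore wall | Matrix-built colony |
| Mimic | Stranded droplet | Matrix-independent aggregate |
| Error | Pores shrink | Mutant biofilm grows |

After phage lysis, matrix-deficient strains can form large aggregates that wild type lacks, hiding a real defect. Droplets are recognised by their isolation, but these aggregates need a biological reference.

Grow a mutant lacking essential matrix synthesis genes, with and without phage, for the whole run. Choose a maximum object area that rejects its aggregates while keeping mature wild-type colonies, and apply it to every well. In held-out wells, the phage-treated matrix-null strain should score near zero. If the sizes overlap, label the matrix instead.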